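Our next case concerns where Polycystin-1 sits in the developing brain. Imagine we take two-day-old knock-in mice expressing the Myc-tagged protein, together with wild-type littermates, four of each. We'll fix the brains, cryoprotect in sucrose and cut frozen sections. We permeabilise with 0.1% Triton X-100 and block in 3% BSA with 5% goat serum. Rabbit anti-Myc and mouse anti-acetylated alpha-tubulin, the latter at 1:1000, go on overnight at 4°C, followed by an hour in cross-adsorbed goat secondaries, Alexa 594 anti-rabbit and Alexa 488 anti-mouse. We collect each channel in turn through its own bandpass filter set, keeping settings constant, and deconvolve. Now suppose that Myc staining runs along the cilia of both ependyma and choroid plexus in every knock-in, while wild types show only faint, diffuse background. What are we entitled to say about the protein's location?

Cilia are packed with acetylated tubulin, so we might wonder whether that bright stain is leaking into the red channel, or whether the anti-rabbit secondary is recognising the mouse antibody. Either would draw a convincing line along each cilium. But neither depends on the Myc tag. Our wild-type littermates receive the same tubulin stain and the same secondaries, and we image them with the same settings, so their cilia would turn red too. They do not. Sequential collection through separate filters and cross-adsorbed secondaries had already made both effects unlikely, and the same wild-type comparison rules out anti-Myc binding to some native ciliary protein.

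We are left with a signal that requires the tagged allele, follows a ciliary marker and appears in all four knock-ins. We can therefore say that Polycystin-1, as reported by its Myc tag, localises along the cilia of both ependymal and choroid plexus cells in the two-day-old mouse brain.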